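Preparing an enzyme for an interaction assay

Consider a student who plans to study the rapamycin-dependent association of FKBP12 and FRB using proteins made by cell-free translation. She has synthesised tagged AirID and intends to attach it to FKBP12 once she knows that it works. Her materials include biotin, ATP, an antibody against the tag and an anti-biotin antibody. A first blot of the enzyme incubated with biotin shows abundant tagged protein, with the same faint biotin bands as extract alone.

A quick verdict of "inactive" could send a good enzyme to the bin. Self-labelling requires accessible lysines as well as catalysis, and although it is a sound check for BioID and TurboID, active unfused AirID gives no detectable band at its own size. The cause is unresolved. Activity has to be read from a second protein, in four stages.

First, confirm expression with the tag antibody. Free AirID runs at roughly 35 kDa plus its tags.

Second, combine the enzyme with biotin, ATP and a protein bearing the BirA acceptor peptide, AviTag. The substrate must be distinguishable from the enzyme by size, and a matching reaction must omit the enzyme. Enzyme-dependent labelling of the substrate establishes catalysis only, since wild-type BirA also labels this peptide.

Third, test a known interaction. The student would mix AirID–FKBP12 with an FRB construct of distinct size and rapamycin for one hour at 26 °C, add 500 nM biotin and continue for three hours. She would judge success at the position of the FRB construct. The fusion may also acquire biotin, because the expectation of a missing band applies only to the free enzyme.

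Fourth, establish specificity using unfused AirID and a non-interacting protein. Free AirID can label bystanders, particularly at high biotin concentrations. A binding mutant or inhibitor strengthens the test, and here omitting rapamycin serves the same purpose. A no-template reaction reveals the extract's endogenous biotinylated proteins. The best labelling time gives a clear partner band while leaving these controls near background.

A labelled acceptor with an unlabelled partner directs attention to binding, fusion orientation or lysine accessibility. When both remain unlabelled despite good expression, there is reason to doubt the enzyme, the biotin or the ATP.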